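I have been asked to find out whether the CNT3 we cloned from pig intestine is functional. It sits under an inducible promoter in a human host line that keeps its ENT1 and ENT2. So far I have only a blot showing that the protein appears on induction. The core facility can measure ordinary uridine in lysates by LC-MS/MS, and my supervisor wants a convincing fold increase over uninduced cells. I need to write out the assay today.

My instinct is to block both host transporters with dipyridamole. But the instrument also sees the cells' own uridine, and closing the exits may trap it in my controls. That explanation is untested, but the risk matters: dipyridamole can roughly double the induced signal while raising the control about fourfold, halving my ratio. Blocking only ENT1 with 50 nM NBMPR tends to keep controls low, and no inhibitor is nearly as good. NBMPR is my starting choice, but the evidence comes from one cell system, so I will check.

First, I will seed polyornithine-coated 60 mm dishes for three conditions: no inhibitor, 50 nM NBMPR and 5 µM dipyridamole. Each needs induced and uninduced triplicates, its own substrate-free blanks, and parallel dishes for protein.

My buffer will contain 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄. I will equilibrate the cells in 4 mL for at least 20 minutes at 37 °C, then switch to 2 mL of warm buffer with 10 µM uridine and the assigned inhibitor for 10 minutes. After four washes with 4 mL of ice-cold buffer, I will lyse in 1 mL of methanol.

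Then I will express the results in pmol/min/mg protein and keep the condition with the highest induced/uninduced ratio, even if another gives a larger difference. A blank that rises with inhibitor would suggest retained endogenous uridine. I won't subtract blanks, since they can make up half the control signal and leave an unstable denominator.

If we need transport quantified, I will calculate clearance as (induced rate − uninduced rate)/substrate concentration, while uptake is linear. Any pass threshold will come from our own good batches. A new substrate means a new comparison, because with gemcitabine, for instance, dipyridamole can be the best choice.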